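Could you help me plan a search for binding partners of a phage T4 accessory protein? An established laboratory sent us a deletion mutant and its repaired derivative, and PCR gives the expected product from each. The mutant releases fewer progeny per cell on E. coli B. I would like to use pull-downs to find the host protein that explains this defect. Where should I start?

First establish that the deletion causes the defect. Even a reputable laboratory's pair can have the correct target alleles yet differ by a dozen or more protein-altering mutations elsewhere, which your PCR cannot see.

Sequence the whole genomes of the two lysates you assayed, align both to one reference, and compare their variants. If only the deletion separates them, begin the pull-downs. Otherwise, rebuild the pair from one clone, resequence it and measure the yield again. You could spend months seeking a partner for the wrong protein if you skip this.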